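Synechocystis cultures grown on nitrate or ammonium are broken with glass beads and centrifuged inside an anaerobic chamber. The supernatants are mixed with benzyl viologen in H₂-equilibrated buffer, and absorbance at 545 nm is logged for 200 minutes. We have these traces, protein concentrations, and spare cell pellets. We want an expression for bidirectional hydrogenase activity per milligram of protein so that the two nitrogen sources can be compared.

Desalt fresh supernatant anaerobically, dilute it to 0.5 mg protein/mL with fresh reduced glutathione at 2.5 mM, and record new traces. The reason emerges from how the signal forms.

Each H₂ reduces two viologens. If k is absorbance per mM reduced dye, V is assay volume in mL, and m is mg protein, a blank-corrected slope s per minute gives

activity = sV/(2km), in µmol H₂/min/mg.

This measured activity equals a × f(t) − r, where a is the fully active rate, f(t) is the fraction of enzyme working, and r is dye reoxidation in the same units.

Reading untreated supernatant at face value assumes that f stays near one and r is negligible. Yet the net rate can vanish in half an hour, even anoxically, and one trace cannot separate these terms. The sample itself must therefore change. Desalting probably removes inhibitors or leftover oxygen, while thiol probably promotes reactivation. Together they can roughly double the peak and sustain reduction beyond two hours.

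Both mechanisms are unproven, so compare untreated, desalted, and fully treated portions. Because f varies with time, evaluate s over 0–30 minutes, the steepest half hour, and 120–150 minutes.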